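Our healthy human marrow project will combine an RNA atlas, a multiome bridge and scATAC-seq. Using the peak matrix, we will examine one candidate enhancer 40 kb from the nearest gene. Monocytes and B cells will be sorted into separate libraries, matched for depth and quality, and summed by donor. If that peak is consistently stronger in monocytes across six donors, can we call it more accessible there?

Best answer: Unequal coverage would be the standard objection, and your matching deals with it. The setup does resemble one where fine, seldom detected features make unreliable predictors. When a bridge assigns identities to single cells, peaks can produce more errors than gene activity scores, probably because each cell reveals so few of them.

For that to distort a comparison, though, the groups must have been predicted from those features. Yours come from the sorter, so no transferred label enters the result. You are also asking about an individual element, which a score covering the gene body and 2 kb upstream would omit entirely.

Keep the peaks and run your normal differential accessibility test, with donors as replicates. If it supports the difference, report the element as more accessible in monocytes than in B cells.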